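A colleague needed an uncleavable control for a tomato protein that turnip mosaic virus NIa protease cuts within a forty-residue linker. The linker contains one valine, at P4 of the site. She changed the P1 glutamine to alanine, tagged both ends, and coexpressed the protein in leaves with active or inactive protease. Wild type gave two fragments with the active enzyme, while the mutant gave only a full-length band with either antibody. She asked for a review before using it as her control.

Replacing the P1 glutamine with alanine is the standard design, and its weakness is that the new alanine can serve as P1′ for a cut one residue upstream. That is thought to happen when P5 is valine, because the shift moves it into P4, where the protease strongly prefers valine. Such a site calls for alanine at both P2 and P1.

Her linker has only one valine, and it occupies the original P4. Sliding the cut one or two residues in either direction therefore puts some other residue at P4. No shifted register pairs a P4 valine with alanine, serine, glycine or threonine at P1′, so there is no reason to change P2.

Her test was also sound. The wild type shows that the protease worked, the inactive enzyme shows that the fragments depend on its activity, and the two tags guard against missing an unstable product. She judged protection by the absence of fragments. She should use the single mutant as planned and describe it as not detectably cleaved by this protease.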